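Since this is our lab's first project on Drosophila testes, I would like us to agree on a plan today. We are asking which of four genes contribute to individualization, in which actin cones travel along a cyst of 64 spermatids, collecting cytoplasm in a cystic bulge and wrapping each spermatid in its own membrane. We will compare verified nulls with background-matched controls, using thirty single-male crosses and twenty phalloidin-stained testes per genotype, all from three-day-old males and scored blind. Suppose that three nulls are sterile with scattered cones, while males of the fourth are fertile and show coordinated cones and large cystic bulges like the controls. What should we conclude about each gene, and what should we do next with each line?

The three sterile nulls are the simpler case. Verified alleles, matched backgrounds and blind scoring make strain differences or observer bias poor explanations for scattered cones. However, cones assemble around spermatid nuclei and travel along the tails, so earlier faults in nuclear shaping or elongation could also scatter them. These genes are needed for normal individualization, though perhaps indirectly.

Clearing the fourth gene depends on what each assay physically registers. A cross detects functional sperm, but it also selects them, since failed spermatids are held back and a female stores only a limited number of the successful ones. A male could lose a substantial share of every cyst and remain fertile. Thirty crosses establish that fertility firmly without making it a more sensitive measure.

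Phalloidin might seem to close the gap, but it labels actin, and the usual detergent treatment disrupts the very membranes in question. Coordinated cones argue against failed assembly or movement, and large bulges argue against a gross failure to collect cytoplasm. Neither shows that each spermatid is left in its own membrane. Cones could advance together while leaving some tails sharing a sheath, with the properly wrapped remainder fathering the offspring. Both assays would then look normal despite a real defect in the process being studied.

That is a possibility, and the fourth gene may well be dispensable, but more crosses or stained testes would not settle it. The finished product has to be seen, and membranes this closely packed require electron microscopy.

The decision is to record three genes as required for fertility and normal cone organization, with good confidence, and the fourth as unnecessary for fertility at three days but unresolved for individualization. All four lines should go forward with controls to transmission electron microscopy of testis cross-sections. In several males per genotype, mature cysts should be scored blind for how many of the 64 spermatids are separately wrapped. Those sections will show whether the sterile lines have earlier axonemal or mitochondrial faults, and the fourth line should be set aside only if its wrapping matches the controls.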